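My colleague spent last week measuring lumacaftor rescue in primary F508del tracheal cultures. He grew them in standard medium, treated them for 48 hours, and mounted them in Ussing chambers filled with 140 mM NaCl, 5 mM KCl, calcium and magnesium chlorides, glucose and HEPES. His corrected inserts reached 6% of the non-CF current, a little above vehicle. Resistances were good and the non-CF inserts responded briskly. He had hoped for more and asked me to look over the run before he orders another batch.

Most people would first try fresh drug or a higher dose, reasoning that healthy controls vouch for the rig and solutions. Those controls cannot vouch for this saline, which lacks phosphate. Normal CFTR tolerates the omission, but lumacaftor-rescued airway cultures can lose more than half their current, even after growing in phosphate-rich medium.

I recommended keeping the dose and changing both baths. He should replace 4.9 mM of the KCl with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, add calcium separately, bring the mixture to pH 7.4 at 37°C, and discard it if cloudy. Apical sodium has to stay, since the enhancement depends on it. Amiloride will handle sodium channel current.

He should then repeat all three groups and express the treated and vehicle CFTRinh-172 responses as percentages of the non-CF response. Support for this effect is still slim, so sister inserts in phosphate-free saline, with potassium, chloride and pH matched, should show how much it matters here. His 6% describes the old buffer only and should not be rescaled.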